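A urine chemist would naturally assume that dividing by total solute concentration removes the effect of drinking. I read today that it can create one. Background signals and some metabolites don't dilute with the rest, so when the divisor drops to a quarter, an unchanged signal seems to quadruple.

My other reading concerned a peroxide sensor in leaves. Its lowest value is fixed by adding a reducing agent, which can backfire in plants with disturbed redox balance, probably by triggering peroxide production. Those plants then seem less oxidised than they are. Each correction is altered by the conditions it was meant to see past.

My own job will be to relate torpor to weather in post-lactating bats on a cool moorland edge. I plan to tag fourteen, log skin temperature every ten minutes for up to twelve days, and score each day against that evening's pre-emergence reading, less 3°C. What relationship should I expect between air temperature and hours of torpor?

I too have a baseline exposed to my explanatory variable, and whatever it shares with the response will be subtracted away. Weather stands in for drinking, and the evening reading for the divisor. If that reading falls on cold days, the cutoff follows, and a chilled bat looks normal. Even if cold really lengthens torpor, I could get a weak, flat or reversed relationship, and mistake it for biology.

Bats at sites like mine can have low skin temperatures for days on end, right through emergence, so swapping to the mode won't help. I'll give each bat one cutoff, the 80th percentile of its entire record minus 3°C, remembering that this hasn't been physiologically validated. Then I'll check that the percentile lies in real warm spells. Where long cold stretches still score as normal, I'll report lower bounds and see whether daily minima, which need no cutoff, tell the same story.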